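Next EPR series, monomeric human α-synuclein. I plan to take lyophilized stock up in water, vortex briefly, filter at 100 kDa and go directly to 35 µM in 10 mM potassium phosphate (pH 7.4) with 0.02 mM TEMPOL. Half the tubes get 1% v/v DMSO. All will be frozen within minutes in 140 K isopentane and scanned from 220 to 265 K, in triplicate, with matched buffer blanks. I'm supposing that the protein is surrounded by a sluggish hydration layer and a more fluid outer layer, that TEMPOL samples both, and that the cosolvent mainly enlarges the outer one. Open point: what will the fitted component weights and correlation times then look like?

The comparison needs the same protein state in both sets of tubes, so could DMSO cause aggregation before freezing? The filter removes large aggregates from the shared stock, and α-synuclein at 35 µM, neutral pH and low salt generally needs many hours to days, usually with agitation, to assemble appreciably. A few minutes in 1% DMSO is far too mild and brief to change that. Both sets should enter the isopentane essentially monomeric.

Ice formation will concentrate protein, TEMPOL and DMSO in the remaining unfrozen domains. The protein, at about 0.5 mg/ml, holds roughly a few tenths of a microlitre of hydration water per millilitre. DMSO supplies 10 µl per millilitre, plus the water it keeps liquid. On my two-layer model, that greatly enlarges the outer region while leaving the inner one about the same size. The weights report TEMPOL populations, so they should follow this change without being exact volume fractions.

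Near 220 K, spectra without DMSO may approach the rigid limit, leaving the fits poorly constrained. Once both components move, I expect correlation times of roughly several nanoseconds or longer for the slow one and about a nanosecond or less for the fast one, both shortening on warming. DMSO should bring mobility in at lower temperatures, particularly for the fast component. The main result should be two components with distinct correlation times, with DMSO shifting weight strongly from slow to fast.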